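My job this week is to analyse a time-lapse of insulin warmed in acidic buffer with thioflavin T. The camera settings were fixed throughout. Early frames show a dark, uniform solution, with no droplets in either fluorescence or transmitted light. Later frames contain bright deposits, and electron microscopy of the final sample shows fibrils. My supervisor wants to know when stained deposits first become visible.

Images like these arise when dye that barely fluoresces in water binds to accumulating fibrils and lights up. I would distrust brightness if the protein began in condensates, since those can glow when fresh and look unchanged as amyloid forms. This sample starts dark and has no droplets, so the appearance of bright objects answers the question directly.

I will set a threshold from the early background, apply it to every frame, and report when persistent deposits first exceed it. The frame interval sets my time resolution.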